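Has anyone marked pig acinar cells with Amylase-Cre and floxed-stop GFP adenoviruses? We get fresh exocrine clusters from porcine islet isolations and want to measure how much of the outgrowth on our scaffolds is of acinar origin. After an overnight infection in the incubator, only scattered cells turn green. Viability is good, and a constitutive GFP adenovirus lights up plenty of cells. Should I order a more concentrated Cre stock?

Try an overnight infection at 4°C first. Your constitutive control suggests that delivery works, which points towards Cre expression. Human acinar cells shut down amylase quickly at 37°C, so an amylase-driven vector loses its promoter activity while it is being delivered. Extra virus will not stop that decline. Cold keeps those cells differentiated and still permits transduction, and expression follows when you warm them.

With human tissue you can hope for close to 30% labelling, although the evidence is slim. Pig cells are untested as far as I know, so run this as a pilot.

1. Start on the day you isolate. Give the clusters two PBS washes, with five minutes to sink after each. You need not dissociate them.
2. Transfer them to cold Advanced RPMI with antibiotics and no serum.
3. Give 100 infectious units of each virus per cell. For two million cells and a stock of 10¹⁰ units per mL, that is 20 µL.
4. Keep them cold all night. An ordinary laboratory fridge at 4–8°C will do. Duration matters as much as temperature, and a three-hour chill may leave you worse off.
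5. Wash out the inoculum, then add roughly 10 mL of medium with 5% fetal bovine serum for every 100 µL of settled cells.
6. Move them to 37°C and replace the medium every two days.
7. Wait about five days before counting GFP-positive cells against total nuclei. They will not glow while cold.

Split one animal's tissue between this procedure and your present one. Keep your constitutive control, and add a well with only the floxed reporter to measure background. Stain early to verify that labelled cells are acinar, as they will still change identity after rewarming. If both arms stay dim, check that your particular amylase promoter works in pig cells at all. Finally, confirm any improvement on the scaffolds themselves, since efficiency may differ from that in directly plated cells.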